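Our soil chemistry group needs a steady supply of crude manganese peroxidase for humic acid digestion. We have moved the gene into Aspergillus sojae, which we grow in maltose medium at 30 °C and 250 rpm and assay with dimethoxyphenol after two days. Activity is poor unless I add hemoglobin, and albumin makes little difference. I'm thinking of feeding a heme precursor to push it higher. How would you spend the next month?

I would first find out whether inexpensive protein does the same job. In Aspergillus niger, soy protein or skim milk can lift this enzyme as much as hemoglobin does, although neither provides heme. That is true even of strains lacking the protease regulator prtT, and hemin may achieve nothing there. Albumin captures so little of the gain that relying on it can make a well-supplied fungus look short of heme. Other groups have had mixed outcomes, including benefits from hemin, so you need to test this in A. sojae.

In week one, prepare soy and milk at 50 g/L and autoclave them for 15 minutes. Expect less from soy if you filter it instead. Do filter your hemoglobin, or you may lose half its titre or more.

In week two, run the decisive flasks. Use soy at 5 g/L and milk at 7.5 g/L, with a lower and higher dose of each and protein-matched hemoglobin. Add plain medium, fresh hemin, and hemin with soy. Put 5 g/L casamino acids in everything so that all cultures have amino acids available. Sample every day for four days, since supplemented cultures may still be rising after your usual harvest.

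Subtract blanks, then calculate (test − plain)/(hemoglobin − plain) for each day and protein dose. Soy or milk scoring around one or higher means you can omit added heme. Pursue the precursor only if hemin helps, by itself or with soy.

In week three, try conditions around 25 °C, initial pH 4.5 and 200 rpm. In A. niger, 30 °C can halve activity, and hard shaking can cost more.

In week four, if protein worked, investigate degradation and secretion. Protein might distract proteases, though that is unproven, so follow activity in cell-free spent medium with and without protein or protease inhibitors. Also check that these undefined supplements suit your digests, because they make purification harder.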